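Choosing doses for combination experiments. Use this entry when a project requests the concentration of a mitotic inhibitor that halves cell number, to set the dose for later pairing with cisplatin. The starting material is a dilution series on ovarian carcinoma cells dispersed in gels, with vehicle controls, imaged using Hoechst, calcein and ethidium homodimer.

1. Count calcein bodies without requiring nuclei, and add ethidium-positive cells. Treatment can erase Hoechst signal without causing ethidium uptake, so nuclear counts can exaggerate potency.
2. Report the fractions with undetectable and fragmented nuclei at each dose, because both are drug effects.
3. Fit the curve to body counts divided by vehicle counts. If half the cells lose staining, as is possible with high-dose FDI-6, nuclear counts could suggest a halving with no cells lost.
4. Verify the chosen dose by counting bodies manually, since evidence for other compounds is lacking.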